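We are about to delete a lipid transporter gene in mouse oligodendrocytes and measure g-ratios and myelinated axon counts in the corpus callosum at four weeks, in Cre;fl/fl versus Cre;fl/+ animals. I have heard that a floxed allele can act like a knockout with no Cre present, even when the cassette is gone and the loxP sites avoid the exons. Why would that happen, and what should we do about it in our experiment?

It does happen with one allele of mouse Lhx5. Homozygous embryos lack the same brain nucleus with or without Cre. Antibody staining there is undetectable before the nucleus disappears, although transcript can still be seen.

Most likely, that allele makes too little working protein, but the underlying fault has not been established. A loxP site might interrupt an intronic element used in RNA processing, or targeting might have introduced an accidental mutation. We also don't know how many other alleles are affected, so you cannot judge yours from its map. Fortunately, the test does not depend on the cause.

1. Above all, add a few Cre-negative fl/fl littermates, with fl/+ or wild-type animals as their reference. Your Cre;fl/+ mice have a normal copy of the gene, so they could myelinate well even if the floxed copy were useless. You would then blame oligodendrocytes for a defect that might originate in neurons or astrocytes.

2. Take all four groups through the same electron microscopy at the same age, and score them blind.

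3. Stain for the transporter in the callosum as myelination begins, before any cells could be lost. Neither a reassuring qPCR result nor a normal region elsewhere can replace this.

4. If the Cre-negative homozygotes are affected, genotype them for the deleted allele, since a Cre-carrying parent can hand it down. Once that is ruled out, describe the floxed allele as defective without Cre, and ascribe only additional myelin loss to recombination.

5. If they are as severely affected as the conditional mutants, keep the line for general loss-of-function work without assuming that it is a complete null. To find where the gene acts, I would first try an independent allele or oligodendrocyte-specific rescue. Sequence the allele and its cDNA before any redesign.

Claim an oligodendrocyte requirement if Cre-negative homozygotes have normal protein and myelin and the defect appears only in Cre;fl/fl. If both homozygous groups share it equally, write up the myelin phenotype without assigning it to a cell type.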